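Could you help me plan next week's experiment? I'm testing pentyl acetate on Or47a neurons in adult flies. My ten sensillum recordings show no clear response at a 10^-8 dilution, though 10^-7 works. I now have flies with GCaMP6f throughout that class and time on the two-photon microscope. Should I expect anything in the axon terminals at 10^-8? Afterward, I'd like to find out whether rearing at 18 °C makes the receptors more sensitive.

Yes, a small signal is plausible. Every imaging trial combines dozens of axons, improving signal-to-noise by up to the square root of their number. That can uncover responses ten recordings miss, despite optical noise.

Image solvent and 10^-9 through 10^-7, since evidence is too sparse to predict your threshold. Average whole-glomerulus ΔF/F across repeats within each fly, and look for dose-dependent responses above solvent.

For rearing temperature, record spike dose-response curves in both groups as well. Cooler development can enlarge terminal calcium responses without detectably changing firing.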